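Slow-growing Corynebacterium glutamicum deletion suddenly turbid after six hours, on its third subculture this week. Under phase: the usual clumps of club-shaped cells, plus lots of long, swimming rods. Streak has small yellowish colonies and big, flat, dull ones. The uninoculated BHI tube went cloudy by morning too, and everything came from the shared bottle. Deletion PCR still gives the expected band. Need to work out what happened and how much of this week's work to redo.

The shared BHI is almost certainly contaminated, probably with a Bacillus, given the cloudy blank, swimming rods and flat, dull colonies. C. glutamicum is nonmotile, and the PCR only shows that your mutant is still in the mixture.

- Pull the bottle, warn its other users, and autoclave it with the affected cultures.
- Restreak from a stock frozen before this week, checking colony appearance, microscopy and PCR. Incubate a blank of the new medium overnight.
- Redo everything grown from that bottle, including freezer stocks, unless you have evidence it was clean then.

If you have no earlier stock, purify a small yellowish colony twice, using 30 µg/mL nalidixic acid if the rods spread. Check that several isolates still grow slowly, because passaging favors suppressors.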